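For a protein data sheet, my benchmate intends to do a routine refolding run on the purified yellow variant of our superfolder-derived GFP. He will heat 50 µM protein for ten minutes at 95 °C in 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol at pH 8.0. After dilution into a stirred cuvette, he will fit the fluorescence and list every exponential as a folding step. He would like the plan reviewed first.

My review asks for one more tube. Under this treatment, the yellow variant shows a slow phase that keeps pace with its chromophore maturation, the chemistry that makes it fluorescent. In the parent GFP, that phase supplies a tenth to a fifth of the recovery. Fitting alone cannot distinguish it from folding.

He should heat 5 µM protein identically, adding 5 mM dithionite to reduce the chromophore. Its recovery times oxidation, the slowest maturation step. Both tubes get diluted 100-fold into aerated buffer at 25 °C and read for at least two hours, with blank and undenatured controls.

One exponential, F = A[1 − exp(−kt)], fits the dithionite trace. The other gets two or three, with unconstrained rates. A slowest rate unlike k keeps its folding label, once aggregation and drift are excluded. If maturation overlaps a folding phase, that phase stays unassigned.

"Do we actually know why purified protein would still be maturing?" he asks.

"The cause isn't settled. Your stock might contain immature molecules, or hot thiols might reduce mature ones. Either way, list a distinct, matching phase separately as probable maturation."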